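Metabolite profiling is meant to list the products of a drug that circulate in blood. After a long extraction, however, a delicate product may be missing from the list. It has probably decomposed into another expected compound, so the drug's radioactive tag is still accounted for.

Tests of cattle immunity also depend on timing. Neutrophils, a type of white cell, start their death programme within hours of collection, even when chilled. Blood held all day thus understates the animal's antimicrobial response.

Both methods lose part of their subject between collection and reading. Bear that in mind when booking a run like this one.

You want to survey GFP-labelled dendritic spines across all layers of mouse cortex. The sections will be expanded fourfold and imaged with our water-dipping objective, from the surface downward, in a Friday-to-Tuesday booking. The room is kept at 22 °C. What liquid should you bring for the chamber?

Parts of your specimen will stand for four days before we record them, and an unprotected signal can ebb throughout. The deep layers are your equivalent of the overworked extract or the evening blood tube. Their GFP will have faded, although not necessarily by a related process, and you may undercount their spines.

Since we cannot read every layer promptly, bring water containing 1% (w/w) EDTP, or 1 g per 99 g. Order it as Quadrol. Use it for expansion as well as imaging, and measure the expansion factor in it. For unexpanded cleared samples, include it in the matching solution, agarose and bath. Its action is unexplained and its protection partial, so please rehearse your exposure schedule on neighbouring sections, including a pH-matched control, and reserve time to retake your first tile.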